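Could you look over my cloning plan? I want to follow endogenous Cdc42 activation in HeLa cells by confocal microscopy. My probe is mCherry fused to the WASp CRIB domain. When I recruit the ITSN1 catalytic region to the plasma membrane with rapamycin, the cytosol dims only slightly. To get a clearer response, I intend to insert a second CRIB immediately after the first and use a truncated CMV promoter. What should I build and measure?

Change where the second domain goes. Two WASp CRIBs placed back to back sit on the plasma membrane of unstimulated HeLa cells, even with a weak promoter. You would start with a rim that you could not assume reflects Cdc42 activity, and probably with less room for a response. Repetition may amplify weak phosphoinositide binding, but that is untested, and the evidence for the rim is qualitative and limited to one construct. Let your own images decide.

1. Keep your single-domain probe as the reference. Build CRIB–mCherry–CRIB and a single CRIB fused to dimericTomato. Both supply two binding domains while partly preventing the resting localization.

2. Image each before stimulation, alongside free fluorescent protein. Set aside any design with a strong rim. Include the tandem here if you have already cloned it.

3. Choose cells with low expression, since surplus unbound probe hides relocation. Add rapamycin to recruit ITSN1 and record for about five minutes.

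4. Subtract background and calculate cytosolic depletion as 100 × (1 − after/before). Expect roughly 15% for one domain, 20% for the sandwich and 30% for the dimer. Even a good probe leaves most of the cytosolic signal in place.

5. Confirm that the membrane-to-cytosol ratio rises, and use a membrane marker to rule out a change in cell shape.

6. Recruit Rac and Rho activators in place of ITSN1. Then test binding to constitutively active GTPases anchored in the nucleus, or on mitochondria if the probe is excluded from the nucleus. The dimer should respond only to the Cdc42 activator, although it can bind overexpressed active Rac1.

I would start with dimericTomato–WASp CRIB, or an N-WASP CRIB sandwich if excluding Rac is crucial. Do not assume either separates Cdc42 from its closest relatives. Recheck baseline and response whenever you change the linker, tag or cell type.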